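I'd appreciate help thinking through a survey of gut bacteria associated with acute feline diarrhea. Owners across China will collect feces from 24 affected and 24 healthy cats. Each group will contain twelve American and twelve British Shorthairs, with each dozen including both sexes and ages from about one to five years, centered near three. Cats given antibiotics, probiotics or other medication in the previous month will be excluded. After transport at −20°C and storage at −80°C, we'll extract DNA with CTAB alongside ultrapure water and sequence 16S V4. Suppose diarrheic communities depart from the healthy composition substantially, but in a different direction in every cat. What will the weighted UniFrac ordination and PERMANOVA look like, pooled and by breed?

I start with what weighted UniFrac responds to, which is how much relative abundance must move along the phylogenetic tree to turn one community into another. A cat dominated by Enterobacteriaceae and another dominated by Fusobacterium will be far from the healthy cats and often farther from each other. PERMANOVA mainly asks whether group centroids differ relative to the scatter, so departures in different directions largely cancel while enlarging the residual variation.

Could unequal scatter itself make PERMANOVA significant? It can, especially when the smaller group is the more variable one. With 24 against 24, or twelve against twelve, I expect only modest inflation. Cancellation will also be imperfect, because different blooms can displace the same healthy taxa, so a small real centroid shift is possible.

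What else could scatter the samples? Delayed freezing by owners could allow growth, but it would have to be substantial and concentrated in the affected group to mimic this pattern, and frozen transport limits the opportunity. Reagent DNA could matter more in watery stool, yet feces normally contain far too much bacterial DNA for it to move an abundance-weighted metric, and the water blank checks this. Without a disease association, I would see two overlapping clouds of similar width, since breed is balanced and ages are comparable.

I therefore expect a relatively compact healthy cluster within or overlapping a much wider diarrheic cloud, without clean separation. Pooled PERMANOVA should give a small R², roughly a few percent, with a nonsignificant or borderline p-value. Each breed should show the same picture, with less power to detect any shared shift. I would test dispersion directly with PERMDISP and compare distances to the healthy centroid, permuting within breed. Those should reveal the substantial, individual disturbances that a weak PERMANOVA result would not exclude.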